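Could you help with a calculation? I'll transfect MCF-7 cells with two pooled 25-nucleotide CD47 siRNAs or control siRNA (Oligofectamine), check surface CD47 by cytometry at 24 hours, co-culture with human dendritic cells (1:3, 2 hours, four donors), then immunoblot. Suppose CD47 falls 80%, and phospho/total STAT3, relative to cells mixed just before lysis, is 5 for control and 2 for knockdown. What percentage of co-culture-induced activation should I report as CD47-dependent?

Let's start with the baseline. Cells mixed just before lysis are set to 1, so that much signal is present without any co-culture. With control siRNA, co-culture adds 5 − 1 = 4 units, and with knockdown it adds 2 − 1 = 1 unit. We have lost 3 of the 4 induced units. Dividing by 5 would give 60%, but that describes the fall in the whole signal, baseline included.

Now we ask whether something other than CD47 loss could remove those 3 units. Lipid delivery and duplex RNA can stress cells or alter cytokine release, but our control receives both, so the shared effects are accounted for. A sequence-specific off-target effect remains possible, and pooling two siRNAs doesn't test them independently. To overturn our reading, however, it would have to remove much of this particular response within about a day. We have a measured 80% loss of a surface ligand whose receptor, SIRPα, is on the dendritic cells, so CD47 loss is the likelier cause. Testing each siRNA separately would strengthen that attribution.

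We might also worry that the remaining 20% of CD47 still signals. It could account for some or all of the last unit, but we shouldn't divide by 0.8 to correct for it, because that assumes a linear relationship between surface CD47 and STAT3 phosphorylation that we haven't measured.

So we report (5 − 2)/(5 − 1) = 75%, calculated for each donor against the matching freshly mixed baseline and then summarized across the four. We can say that about 75% of the co-culture-induced STAT3 phosphorylation in the mixed lysate was CD47-dependent, as judged by a knockdown that lowered surface CD47 by 80%.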